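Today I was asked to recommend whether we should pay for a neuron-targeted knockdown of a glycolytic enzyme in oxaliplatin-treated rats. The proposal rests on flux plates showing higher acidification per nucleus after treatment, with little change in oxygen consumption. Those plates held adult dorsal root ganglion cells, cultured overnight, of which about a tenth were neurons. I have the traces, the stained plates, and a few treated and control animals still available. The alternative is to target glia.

Choosing a target means knowing which cells made the extra acid. It would be a mistake to pick glia just because they are numerous and supposedly glycolytic. In this preparation, even acidification can be mostly neuronal, probably because of the neurons' size. Repeating everything with purified cells could also lose the large neurons I care about. Still, that expectation has little evidence behind it, and oxaliplatin might activate glia, so the order should wait for a direct check.

First, I will count neuronal proportions on the existing plates at every timepoint. If neurons dominate, 10% in one group against 8% in the other could create a sizable difference per nucleus by itself.

Then I will process the remaining animals in treated and control pairs, one pair per plate. The cells go through 15% bovine serum albumin, into medium with 10% serum and cytosine arabinoside, and onto uncoated plastic. Shortly after seeding, I will flush the loosely attached neurons from some of each animal's wells, using a delay and wash number piloted by staining. All wells get the same injections the next day. Fixation and NeuN/DAPI counts in the measured area must show that the flushed wells kept abundant non-neuronal cells and few neurons.

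With background removed, I will calculate the non-neuronal share as (flushed rate / mixed rate) × (non-neuronal cells in mixed wells / non-neuronal cells in flushed wells), separately for each readout, before and during stimulation.

If the increase per nucleus holds in paired analysis and that share is too small to explain it, I will back the neuronal target. Otherwise, I will request enriched cultures before we spend anything. My recommendation will note that flushing can remove satellite glia and that glia may act differently without neurons. It also won't treat bulk enzyme RNA or protein as neuronal, since this control cannot establish that.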